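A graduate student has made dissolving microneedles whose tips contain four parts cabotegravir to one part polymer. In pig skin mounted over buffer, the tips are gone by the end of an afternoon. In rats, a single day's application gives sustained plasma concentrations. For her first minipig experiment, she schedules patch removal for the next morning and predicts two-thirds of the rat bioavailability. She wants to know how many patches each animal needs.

**1. Can she calculate the patch count yet?**

No. Her prediction assumes that the tips stay behind. Heavily loaded, poorly soluble tips may need days to separate in living minipig skin, probably because it supplies less water than buffered skin. Removing them the next morning could make her estimate more than twenty times too high.

**2. Which experiment should come first?**

She should have live minipigs wear the finished patch and dressing for one, two or three days, ideally with insertion imaging. She should examine the removed tips, assay leftover drug and follow plasma before and after removal. The right duration is the shortest tolerated one at which tips have disappeared, leftovers stop declining and exposure persists. Little evidence exists across formulations, so she cannot simply assume that two days will suffice.

**3. How does she then obtain the count?**

Using areas under the plasma curves (AUC), she calculates F = (patch AUC / load) / (intravenous AUC / intravenous dose). The count is the target absorbed dose divided by (F × load per patch). Subtracting leftovers from the load gives only the maximum possible delivery.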